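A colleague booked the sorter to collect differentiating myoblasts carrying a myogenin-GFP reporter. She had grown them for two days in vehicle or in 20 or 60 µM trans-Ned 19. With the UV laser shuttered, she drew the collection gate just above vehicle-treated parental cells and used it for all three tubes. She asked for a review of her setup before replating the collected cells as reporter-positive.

The treated collections may contain reporter-negative cells. Trans-Ned 19 can raise GFP-channel signal despite the shuttered laser, pushing more negatives into a vehicle-based gate at higher doses. Repeating the sort would reproduce the error. She should expose GFP-negative parental myoblasts to each concentration for the same two days, handle them identically, and sort each reporter tube above the 99.5th percentile of its own matching control. The evidence comes from just one laboratory, so these controls also test her sorter. If they overlap the vehicle control, her original gate stands.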